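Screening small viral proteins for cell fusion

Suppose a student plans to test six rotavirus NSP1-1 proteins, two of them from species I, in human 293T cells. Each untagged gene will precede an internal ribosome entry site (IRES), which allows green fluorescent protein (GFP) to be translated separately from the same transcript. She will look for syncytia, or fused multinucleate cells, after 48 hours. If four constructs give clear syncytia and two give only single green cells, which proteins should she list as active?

She can list the four positives, but the other two need retesting. Fluorescence establishes uptake and transcription without establishing that the upstream protein had a fair test. In 293T cells, two species I NSP1-1 proteins fuse weakly at 18 hours when expressed alone, yet give no detectable fusion from IRES-GFP constructs at about 48 hours. The cassette might reduce their expression, or small syncytia might be lost by the later time. The retest must therefore vary both format and time.

1. Put each negative gene alone into the same backbone. Leave it untagged, because a C-terminal FLAG tag makes those two species I proteins undetectable or mislocalized.
2. Seed about 2 × 10^5 293T cells per well in 24-well plates.
3. Transfect each format with 0.1 µg DNA per well using LyoVec. Include control wells with empty vector, a known fusion protein and a GFP plasmid.
4. Fix separate wells at 18 and 48 hours. Stain nuclei and F-actin, and look for several nuclei within one cell boundary.

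Read the known fusion protein first. If it fails, make no negative call, and repair the assay or change cell line. If it works, interpret each candidate as follows.

- If only one format fuses at matched times, count the protein as active and use that format.
- If fusion follows time rather than format, score at the time that shows it.
- If both formats fuse at both times, keep the reporter.
- If neither fuses, try another line, such as monkey Cos7, and check protein expression.

Weak activity is not an established guide to which constructs will fail, since another weak NSP1-1 still fuses 293T cells from an IRES construct. She should put both negatives through the full comparison and add any that fuses to her list.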